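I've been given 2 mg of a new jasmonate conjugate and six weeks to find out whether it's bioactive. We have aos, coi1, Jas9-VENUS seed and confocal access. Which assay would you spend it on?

I'd spend it on Jas9-VENUS degradation in seedling roots. It reports jasmonate perception within minutes, uses only micrograms, and can give you an answer within two weeks. Assuming a molecular weight around 350, your 2 mg makes roughly 570 µl of 10 mM stock in DMSO. Freeze it in small aliquots and reserve one for LC-MS, since a little contaminating JA or JA-Ile could give a false positive.

Grow seedlings vertically for five days, mount them gently and let them settle, because handling alone can degrade the sensor. Add 100 µl of 1, 10 or 50 µM conjugate and image the root tip every few minutes for an hour, using 514 nm excitation and fixed settings. Aim for eight to ten roots per treatment across three days, with matched solvent as the negative control and 1 µM coronatine or 50 µM JA as the positive. Normalise nuclear fluorescence to each root's starting value, and include a reading at about three hours to catch slow activity.

Then confirm any hit by qPCR for JAZ10 after an hour's treatment of wild type, aos and coi1 in small liquid volumes. A response in aos shows that endogenous jasmonate synthesis isn't needed, and its absence in coi1 shows that the usual receptor is. Sow these now and check whether the stocks segregate, as both mutants are normally male sterile and you may need to genotype. The same experiment is your fallback if the sensor shows nothing, with leaves included in case the activity is tissue specific.

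Root growth inhibition is a good use of the leftovers, in small plates, as 10 ml at 25 µM takes under 0.1 mg. I'd skip fertility rescue, which would consume most of your time and compound. Even JA-Ile barely rescues aos when sprayed, probably because it penetrates closed buds poorly, so a negative would tell you little.

Even a clean positive could mean that the conjugate is hydrolysed to JA and converted to JA-Ile. Freeze some treated aos seedlings so you can measure both before claiming that it is active in its own right.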